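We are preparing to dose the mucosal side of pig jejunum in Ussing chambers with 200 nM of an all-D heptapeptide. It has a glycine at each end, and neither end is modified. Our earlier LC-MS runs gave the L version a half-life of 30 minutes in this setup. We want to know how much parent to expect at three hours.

Most people would assume nearly 200 nM. But glycine is achiral, so these ends can still be trimmed despite neighboring D-residues. Trimming proportional to concentration gives dC/dt = −kC, hence C = C₀ × 2^(−t/half-life).

Provisionally double the L half-life to 60 minutes. Three hours then leaves 200 × 2^(−3) = 25 nM. The two ends may slow unequally, changing the dominant fragment, so monitor losses from either end and both.

The doubling rests on thin evidence, and laboratories disagree, so check it with an early time course.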